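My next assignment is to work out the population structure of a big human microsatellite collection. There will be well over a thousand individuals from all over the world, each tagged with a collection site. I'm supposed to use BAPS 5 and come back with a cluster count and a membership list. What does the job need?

It needs a score to beat. Simply putting the maximum K comfortably above my guess could cost me around half the clusters in these data. I'll therefore cluster whole sites first and note the best log marginal likelihood. That grouping is also a partition of individuals, so with identical data and model, my individual search should do at least as well. I'll launch it from the site partition if I can. If I can't, I'll push K into the high hundreds, beyond half my sample if necessary, until I equal or top that score.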